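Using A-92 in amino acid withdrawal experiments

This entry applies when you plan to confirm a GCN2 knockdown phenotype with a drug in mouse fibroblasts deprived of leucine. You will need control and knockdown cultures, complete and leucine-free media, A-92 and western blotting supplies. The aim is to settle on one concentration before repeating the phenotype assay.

The usual approach is to increase the inhibitor until GCN2 autophosphorylation disappears, but that can overshoot. In UVC-treated human U2OS cells, A-92 prevents the phospho-eIF2α increase while Thr899 stays largely phosphorylated. Agreement between laboratories is incomplete, so test for this in your fibroblasts.

1. Apply vehicle and 1.25, 2.5, 5, 10 and 20 µM in both media, on the assay's schedule. Fed cultures reveal whether the drug itself raises phospho-eIF2α.
2. Blot for eIF2α phospho-Ser51, the mouse counterpart of GCN2 phospho-Thr899, and both totals. Phospho/total ratios correct for protein abundance.
3. Include starved knockdown cells. Their eIF2α ratio sets the target, since PERK, PKR and HRI also phosphorylate Ser51.
4. Keep the time of drug addition fixed. If a lingering GCN2 band reflects phosphate added before the drug acts, pretreatment could change the pattern.
5. Compare the two ratios, using either when they decline together. When only the eIF2α ratio falls, begin with the lowest dose that meets the target and leaves fed cells at baseline.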